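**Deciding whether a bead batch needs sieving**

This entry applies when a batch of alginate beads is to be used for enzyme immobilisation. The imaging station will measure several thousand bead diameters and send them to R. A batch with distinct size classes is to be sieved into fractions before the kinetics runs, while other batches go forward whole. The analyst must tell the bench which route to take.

1. Do not release a batch on its default `vioplot` outline. Two equal Gaussian classes about 2.5 within-class standard deviations apart look like one, even with thousands of beads.
2. Run `diptest::dip.test(size)` on unrounded diameters, because the dip test detects classes at about that spacing.
3. Replot with `DataVisualizations::MDplot(size)`, which makes them visible.
4. If neither indicates several modes, log "no evidence of multimodality" and release the batch whole.
5. If p is small and distinct peaks appear, log multimodality with both function names and send the batch for sieving.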